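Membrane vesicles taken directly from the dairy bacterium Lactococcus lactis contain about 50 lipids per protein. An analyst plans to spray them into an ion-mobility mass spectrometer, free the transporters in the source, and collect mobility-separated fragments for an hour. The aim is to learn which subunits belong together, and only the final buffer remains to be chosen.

The usual first move is to remove glycerol and borrow a strong supercharger from liposome work. Yet free protein ions appear when lipid is shed, and 50 lipids per protein instead of 1,000 means twentyfold less to shed. Mild charging should do. Fragment counts, meanwhile, grow with spraying time, which aggregation of crowded vesicles cuts short. Both considerations point to plain glycerol, a weak supercharger and membrane stabilizer. Start with 5% (v/v) in 500 mM ammonium acetate. Evidence is limited, so check release and spray lifetime against a glycerol-free aliquot at identical settings.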